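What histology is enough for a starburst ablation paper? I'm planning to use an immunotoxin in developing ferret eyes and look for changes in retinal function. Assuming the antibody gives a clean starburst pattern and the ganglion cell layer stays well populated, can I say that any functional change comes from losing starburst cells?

No. Both hold with Ferret VAChT-SAP given on postnatal days 9 and 10, yet it depletes horizontal cells in central ferret retina as badly as starburst cells. With another regimen, presume neither that damage nor selectivity. Count classes from photoreceptors down to ganglion cells against saline controls at the same eccentricity, and measure thickness. The essential stains are calbindin and calretinin, which show the horizontal cells lining the outer side of the inner nuclear layer. Put those counts in the paper and name the treatment as the cause of your phenotype.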